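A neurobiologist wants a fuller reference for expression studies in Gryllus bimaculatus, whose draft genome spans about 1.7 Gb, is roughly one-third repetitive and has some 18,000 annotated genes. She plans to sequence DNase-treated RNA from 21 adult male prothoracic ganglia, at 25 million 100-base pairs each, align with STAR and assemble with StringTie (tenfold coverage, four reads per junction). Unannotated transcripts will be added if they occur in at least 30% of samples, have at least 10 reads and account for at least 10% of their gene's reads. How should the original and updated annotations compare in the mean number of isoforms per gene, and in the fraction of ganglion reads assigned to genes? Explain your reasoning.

Let's follow a transcript from the ganglion to the count table. It is spliced in a neuron or glial cell, where alternative exons and long 3′ untranslated regions are common, and these are just the features a draft annotation tends to miss. During dissection its cell loses its nerve connections and waits a few minutes before freezing or lysis. Could we end up annotating an injury response? Some immediate early transcripts may rise, but most messages last far longer than that wait, so with prompt handling we capture essentially the living ganglion's repertoire.

Now suppose our molecule is caught half-spliced. DNase removes the genomic DNA around it but leaves its introns, so it could pass for a new isoform. To be added, though, it needs tenfold coverage, a tenth of its gene's reads and detection in at least seven of the 21 samples. Some retained introns will qualify and inflate our count a little, but most splicing intermediates are too scarce.

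What if it comes from a repeat or an unannotated fragment, and becomes a new gene with one isoform? That pulls the mean down, so let's size it. If we start, for illustration, at 1.5 isoforms per gene, each new singleton needs only half an extra isoform elsewhere to offset it. Even 5,000 singletons would be balanced by 2,500 added isoforms. With 525 million read pairs from nervous tissue, we should comfortably exceed that, since even a corrected version of an existing model counts as an addition.

Finally, our molecule's reads are counted. Those that formerly landed outside annotated exons now have a gene to belong to. New overlaps will make a few ambiguous, and multimapping reads will remain difficult, but the gains should be larger.

So we expect the updated annotation to be higher on both measures. Mean isoforms per gene should rise modestly, roughly by a few tenths to one, restrained by the 10% rule. The fraction of ganglion reads assigned to genes should rise clearly, through added untranslated regions, exons and loci, while the genome alignment rate barely changes.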